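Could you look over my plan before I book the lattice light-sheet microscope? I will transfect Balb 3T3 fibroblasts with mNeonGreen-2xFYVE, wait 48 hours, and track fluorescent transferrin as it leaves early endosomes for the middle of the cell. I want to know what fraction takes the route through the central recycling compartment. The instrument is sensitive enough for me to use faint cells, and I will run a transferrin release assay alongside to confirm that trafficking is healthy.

Two days of 2xFYVE expression in these cells eliminates the destination you want to measure. Rab11a disperses to the periphery, and transferrin accumulates in swollen, probe-coated endosomes. Neither safeguard will protect you, since release remains normal and fainter cells also lose their central transferrin receptor.

Spend a confocal session on this first:

1. Prepare your probe at the planned dose and time, with parallel dishes of mNeonGreen alone and the non-binding double C215S mutant.
2. Load labelled transferrin for 45 minutes, fix, and stain Rab11a.
3. In a few dozen expressing cells, faint ones included, score each marker for a cluster beside or beneath the nucleus. Score both control dishes and untransfected neighbours the same way.

If probe cells lack the cluster more often, reduce the DNA or the expression time and score again, though you may find no usable dose that spares it. Book the light-sheet for a condition that matches the controls. Failing that, track transferrin without the probe, and identify early endosomes by EEA1 staining in fixed parallel samples.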